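A light-driven pump in a frog egg cell can give no current when a fluorescent protein is joined directly to its tail. Even a small tag can silence it, possibly by obstructing the pump or its delivery to the surface.

Likewise, a bacterial protein may enter host cells with a reporter enzyme on one end, but scarcely at all with it on the other. The reporter possibly covers a delivery signal or disturbs folding. Both verdicts depend on how the protein was made detectable.

Consider the following case.

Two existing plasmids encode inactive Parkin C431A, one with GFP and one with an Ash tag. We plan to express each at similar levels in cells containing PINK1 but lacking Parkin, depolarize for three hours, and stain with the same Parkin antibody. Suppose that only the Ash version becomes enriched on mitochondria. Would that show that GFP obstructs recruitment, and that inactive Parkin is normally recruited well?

When two labelled forms disagree, neither automatically represents the unlabelled molecule. Attachments can remove interactions, but they can also add them. GFP and Ash correspond to the two reporter placements, and the earlier examples tempt us to trust whichever construct works. Here that would be a false positive, because the match holds only as far as the label's influence on the verdict.

Parkin ordinarily multiplies its own docking sites by depositing ubiquitin for PINK1 to phosphorylate. C431A lacks this amplification and is recruited poorly, even with little HA. Oligomeric Ash, or merely dimeric GST, bypasses the requirement, probably because one contact with phospho-ubiquitin anchors several molecules. The same multivalency can be exploited to image transient E2 binding.

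Before blaming GFP, add HA-C431A and a wild-type counterpart for each tag. Expect wild type to translocate throughout, and HA-C431A to resemble the GFP mutant. Include Ash-C431A carrying A320R, which should lose recruitment along with phospho-ubiquitin binding, and report the Ash result as rescue by the tag.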